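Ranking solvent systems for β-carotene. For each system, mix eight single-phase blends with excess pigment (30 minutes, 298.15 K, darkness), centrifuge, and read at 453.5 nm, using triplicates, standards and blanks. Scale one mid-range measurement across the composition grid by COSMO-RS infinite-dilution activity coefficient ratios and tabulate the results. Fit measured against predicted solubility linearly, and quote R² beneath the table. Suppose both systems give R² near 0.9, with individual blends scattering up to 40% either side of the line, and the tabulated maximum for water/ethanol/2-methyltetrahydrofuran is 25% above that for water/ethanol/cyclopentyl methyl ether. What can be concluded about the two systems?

COSMO-RS follows the solubility trend within each system reasonably well, but these results do not establish which system has the higher maximum. The 25% lead for 2-methyltetrahydrofuran could come from the choice of reference blends.

Each tabulated value is the reference solubility multiplied by the activity coefficient in the reference blend, divided by that in the blend of interest. Any mismatch between model and measurement at the reference therefore passes into the whole grid as a common factor. Within one system, this leaves the order of the blends and the position of the predicted optimum unchanged. Between systems it does not cancel, because each has its own reference.

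The scatter shows how large that factor could be. With blends lying up to 40% from the line, one reference could easily be 15% high and the other 10% low. That alone gives a ratio of 1.15/0.90, or about 1.28, between systems whose true maxima are equal. Different reference blends could reverse the ranking, and the model also has its own error at each maximum. Triplicates reduce measurement noise but do not remove model error.

An R² near 0.9 offers no protection here. Multiplying every prediction by a constant changes the fitted slope and leaves R² exactly as it was, so good and bad reference choices earn the same score.

Rescale each grid using all eight measurements, preferably on a logarithmic scale, and recalculate with each blend as the reference in turn to see how far the maxima move. Then measure solubility directly, side by side, at and near each predicted single-phase optimum, and rank the systems on those values. Until then, use the table to locate promising compositions and keep both systems as candidates.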